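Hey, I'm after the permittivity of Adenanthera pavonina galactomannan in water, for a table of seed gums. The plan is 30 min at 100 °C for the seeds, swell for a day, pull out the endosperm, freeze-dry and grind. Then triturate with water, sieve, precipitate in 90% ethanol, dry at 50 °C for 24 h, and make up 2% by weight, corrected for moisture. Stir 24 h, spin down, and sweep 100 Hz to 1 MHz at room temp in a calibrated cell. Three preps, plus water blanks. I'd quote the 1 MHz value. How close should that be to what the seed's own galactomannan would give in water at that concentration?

Let's start with what the cell senses. At 1 MHz, it mostly sees water dipoles following the field, giving a relative permittivity of about 78 at 25 °C. Our sample is 98% water, and galactomannan is a neutral polymer that displaces a little of it, slows some more and contributes its own hydroxyl dipoles. We'd expect a shift of roughly a unit or two at most. With no gum at all, we'd see nearly the same number.

Could the preparation change the polymer enough to matter? Ethanol precipitates it by reducing its solubility, and drying at 50 °C is too mild to rewrite the sugar structure appreciably. Boiling the seeds helps inactivate the enzymes that would degrade it. We might alter aggregation or chain length somewhat, but that affects viscosity far more than this permittivity. Poor redissolution could lose material in the spin, yet even losing a fifth would change only a fifth of an already small shift. Drying a portion of supernatant gives us the actual concentration.

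What else could produce a signal? Residual salts and protein add conductivity, and ions accumulating at the electrodes can give enormous apparent permittivities near 100 Hz. Water blanks won't cancel that because they contain fewer ions. However, the artefact falls steeply with frequency, and at the modest conductivity expected of a precipitated gum it should be small by 1 MHz. A plateau at the top of our sweep would confirm this.

So we should land very close to the seed's own galactomannan, roughly within 1 to 2%, probably in the upper 70s at 25 °C. We can quote it as the permittivity of a 2% aqueous solution at 1 MHz, alongside the water blank and measured temperature, since water shifts by about 0.36 units per degree. Other neutral gums in the table will probably look very similar.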